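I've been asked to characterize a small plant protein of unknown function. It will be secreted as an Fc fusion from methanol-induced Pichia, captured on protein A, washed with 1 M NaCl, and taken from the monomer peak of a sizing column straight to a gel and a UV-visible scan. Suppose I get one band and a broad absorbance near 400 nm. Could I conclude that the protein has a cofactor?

Scattering from aggregates is the obvious objection, but fresh monomer fractions make that unlikely. My weaker assumption is that whatever remains with a protein after purification belongs to it. A compound picked up from the surroundings, if held tightly enough, would also survive washing, share the protein's elution peak and add no band.

My surroundings will be spent Pichia medium. Nanobodies made this way can emerge with a yellow pigment that absorbs broadly near 400 nm and resists molar salt, probably because charge is only part of what holds it. I don't know that an Fc fusion will collect it, but if so, I could assign a plant protein a function on the strength of a yeast contaminant.

On nickel resin, 1% LDAO strips this pigment from nanobodies without noticeably lowering recovery, while Triton X-100 leaves it in place. That is untested on protein A, so I'll run two small columns, giving one 20 column volumes of 1% LDAO and then 30 without detergent. I'll compare spectra at matched concentrations and check the wash on a gel for lost protein. Since detergent could also extract a real cofactor, I'll put Fc alone, from the same host, through both procedures. If it shows the same peak, and LDAO clears both proteins, I'll treat the color as probable culture pigment and keep the wash.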